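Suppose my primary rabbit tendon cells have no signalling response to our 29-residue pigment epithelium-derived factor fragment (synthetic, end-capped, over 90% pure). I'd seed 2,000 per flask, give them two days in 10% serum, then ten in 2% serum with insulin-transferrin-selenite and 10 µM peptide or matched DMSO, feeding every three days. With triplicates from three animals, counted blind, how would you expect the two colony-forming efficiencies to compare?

I'll picture one of these cells landing in the flask, freshly trypsinised and far from its neighbours. It spends two days attaching and starting to divide in 10% serum. Both groups have had the same experience so far, so the peptide cannot have altered initial attachment. Then serum drops to 2%, and the cell depends on what remains, plus insulin, transferrin and selenite, to keep dividing. Every three days it gets a brief cooling and fresh medium, again the same in both groups.

Could a peptide it cannot sense still help by feeding it or coating its surroundings? A 29-mer at 10 µM is roughly 30 µg/mL. Even 2% serum supplies roughly 800 µg/mL of protein, and the basal medium has hundreds of micrograms per millilitre of free amino acids or more. Fully digested, the peptide would add only a few percent, and the plastic is already coated with serum proteins and the cell's own matrix. I can't see that carrying many borderline clones over the counting threshold.

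Could something accompanying the peptide hurt it? Sparse cells in low serum are fairly vulnerable, so I'd consider residual trifluoroacetate from purification. A few counterions per molecule would give roughly tens of micromolar, which the medium buffers easily and which is generally below the level at which I'd expect appreciable growth inhibition. Synthesis impurities total about 1 µM at most and are mostly related peptides. Either would have to be unusually potent to change colony number, and DMSO exposure is matched.

I'd therefore expect about the same colony-forming efficiency in both groups, with a peptide-to-vehicle ratio near one within each animal. The rabbits may differ noticeably from one another, and low serum may keep colonies small, but neither favours a treatment. A consistent increase with peptide would be good reason to doubt that the cells are unresponsive.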